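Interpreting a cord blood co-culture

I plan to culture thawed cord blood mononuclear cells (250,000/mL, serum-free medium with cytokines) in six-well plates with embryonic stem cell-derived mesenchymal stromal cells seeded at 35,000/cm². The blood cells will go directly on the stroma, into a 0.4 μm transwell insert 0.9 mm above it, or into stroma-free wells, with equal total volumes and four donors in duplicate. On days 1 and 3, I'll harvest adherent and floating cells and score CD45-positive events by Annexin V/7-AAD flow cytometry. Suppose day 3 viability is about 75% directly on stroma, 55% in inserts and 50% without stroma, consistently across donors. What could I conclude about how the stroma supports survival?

Direct culture improves viability by 25 percentage points, while the insert preserves only about five. The natural reading is that protection depends on contact, and there are two main ways that reading could be wrong despite consistent results.

The first is that the insert adds distance as well as a barrier, so a secreted factor might never reach the cells at a useful concentration. However, a typical cytokine diffuses 0.9 mm in roughly one to a few hours, which is short compared with three days. The pores readily pass proteins, and equal volumes give comparable bulk dilution. A stable soluble factor sufficient for protection should therefore work in the insert. Only a very short-lived, rapidly captured or matrix-bound signal would be largely lost. Such signals exist, but they still require the cells to be next to the stroma, so they refine the conclusion without overturning it.

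The second is that flow cytometry scores only recovered cells. Stroma can engulf apoptotic cells, raising percentage viability without saving any. To turn 50% into 75% by clearance alone, about two thirds of the dead cells, or a third of all the blood cells, would have to disappear specifically in the direct wells. Some clearance is plausible, but that much is a less likely explanation than survival support. Harvesting both fractions already prevents the simpler loss of floating dead cells, and counting beads would confirm a gain in absolute live CD45-positive cells.

The supported conclusion is that the stroma promotes survival mainly through direct contact or very close proximity, with freely diffusing factors providing little benefit on their own in this cytokine-containing medium. The experiment does not distinguish among adhesion receptors, membrane-bound ligands, matrix and locally retained factors, and it applies to the CD45-positive population as a whole, not specifically to stem cells.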